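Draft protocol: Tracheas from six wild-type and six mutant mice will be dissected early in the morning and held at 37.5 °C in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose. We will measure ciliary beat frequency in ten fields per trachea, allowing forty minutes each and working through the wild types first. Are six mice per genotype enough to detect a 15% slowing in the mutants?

Comments: Before counting animals, notice that the samples wait in a queue sorted by group. Living material can change while it waits, and a sorted queue turns that change into a group difference. More replicates only make the bias look more convincing.

Your mutants will be about four hours older in the dish than your wild types. In this solution, older tissue happens to beat faster, for no known reason. The gain could erase a 15% deficit, and you would call the mutants normal.

Keep the recipe, which sustains frequency for twelve hours with no added calcium, magnesium or buffer. Just don't treat it as steady: frequency rises by roughly a third over six hours with glucose, and falls without it. Those sizes rest on limited evidence, so settle the numbers as follows.

1. Make the bath with 8.77 g NaCl, 0.309 g KCl and 1.80 g anhydrous D-glucose per liter, and use it from dissection onward.
2. Run a full-length pilot on wild-type tissue to measure your own drift and the spread between mice at a given hour.
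3. Pair each mutant with a wild type, dissect them together and image them back to back, alternating the order.
4. Calculate the number of mice from the variation expected within pairs, and analyze the results as pairs.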